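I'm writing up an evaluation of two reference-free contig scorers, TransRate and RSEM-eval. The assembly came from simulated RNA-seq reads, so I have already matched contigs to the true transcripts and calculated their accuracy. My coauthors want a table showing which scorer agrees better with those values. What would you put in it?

Give the table two rows, one including bottom-scored contigs and one excluding them. These scorers can strip a redundant contig of its reads in favor of a longer one, leaving an accurate sequence with a dismal score. Enough such cases can flip the ranking, which a single row would conceal.

First, locate the bottom band on plots of score versus accuracy. Define it by the minimum for TransRate and, tentatively, nonpositive scores for RSEM-eval. Inspect its accurate members for containment and near-zero assigned reads, since faulty contigs land there too.

Next, fill the first row using all matched contigs. Fill the second using only those outside both tools' bands. In each, list the number of contigs, both Spearman coefficients with average ranks for ties, and their difference with a paired bootstrap interval. Put the band definitions and sizes in a footnote.

Finally, claim a winner only if the rows agree. Otherwise, tell readers that the answer depends on whether bottom-scored contigs count. If the bands are sparse, expect similar rows.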